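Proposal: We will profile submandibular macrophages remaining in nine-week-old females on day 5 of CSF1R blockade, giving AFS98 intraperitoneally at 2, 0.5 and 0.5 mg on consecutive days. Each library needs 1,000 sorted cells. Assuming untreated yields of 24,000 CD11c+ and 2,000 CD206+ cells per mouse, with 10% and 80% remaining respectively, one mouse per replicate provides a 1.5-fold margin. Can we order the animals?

Review: The budget rests on how much of each population will outlast a short treatment, and neither fraction has been measured. Established cells can differ in their immediate need for a growth signal, and resistance under one regimen need not carry over to another. An error matters most for a population that starts small.

Here that is the CD206+ subset. If 80% proves optimistic, you could collect enough CD11c+ cells and still lose every CD206+ library.

Brief AFS98 can deplete the two unequally, but sparing can't be assumed. Labs disagree about CD206+ cells, for reasons nobody has isolated, and on your schedule both subsets can fall markedly. Provisionally allow retentions of 0.05–0.2 for both. At 0.05, each mouse gives 1,200 CD11c+ and 100 CD206+ cells, so you need 1,000 × 1.5 ÷ 100, or fifteen mice per replicate. Order a few treated and isotype animals' worth first, and obtain absolute counts of each subset, backed by sections stained for F4/80 and CD206. Then recalculate for each subset and order for the larger requirement.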